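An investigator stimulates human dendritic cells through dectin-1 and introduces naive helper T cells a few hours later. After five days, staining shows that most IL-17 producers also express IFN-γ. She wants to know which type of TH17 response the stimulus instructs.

How do such double producers arise?

They develop readily when T cells begin responding without active TGF-β, which dendritic cells take many hours to generate after dectin-1 stimulation.

Would more donors settle her question?

No. The same early start would bias every donor, potentially reversing the apparent phenotype each time.

What should she do?

She should run short and 48 h priming side by side, adding active TGF-β1 (20 ng/ml) to some short-primed cultures. If both interventions lower the proportion of IL-17+ cells expressing IFN-γ, timing probably explains her result.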